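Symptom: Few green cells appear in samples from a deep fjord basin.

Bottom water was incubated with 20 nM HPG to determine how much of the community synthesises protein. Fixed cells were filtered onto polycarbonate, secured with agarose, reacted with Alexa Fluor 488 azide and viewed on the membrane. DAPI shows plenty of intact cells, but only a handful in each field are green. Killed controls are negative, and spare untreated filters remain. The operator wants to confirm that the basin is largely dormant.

Likely cause: Weakly labelled cells are being missed. Agarose applied before clicking gives about twice the background, and plain azide can halve detection.

Remedy: Restart with the untreated filters. Substitute 5–10 µM picolyl azide dye in fresh copper mixture, react for 30 minutes protected from light, rinse and dry. Add agarose only afterwards, if hybridising. Press the cell side onto a 3% gelatine-coated slide, dry and peel, removing around two-thirds of the background. Treat killed controls identically. These gains are approximate, so compare old and new preparations before concluding dormancy.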